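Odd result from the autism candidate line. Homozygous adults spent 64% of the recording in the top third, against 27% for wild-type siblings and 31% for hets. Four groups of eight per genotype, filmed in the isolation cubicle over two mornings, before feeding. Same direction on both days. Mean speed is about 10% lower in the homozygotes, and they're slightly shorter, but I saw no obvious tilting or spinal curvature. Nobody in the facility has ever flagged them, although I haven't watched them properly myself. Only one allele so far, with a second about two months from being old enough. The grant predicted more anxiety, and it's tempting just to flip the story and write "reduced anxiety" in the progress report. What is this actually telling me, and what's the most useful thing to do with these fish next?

It tells you that homozygotes swim higher in the cubicle, but not yet why. Enclosure can bring out surface-dwelling or hide bottom-dwelling in some mutants while wild types barely change. To see whether that applies here, film all genotypes both enclosed and uncovered in the open room, matching tank, water depth and brightness, and counterbalancing order. Also film them undisturbed in their home tanks, before and after feeding, since shorter, slower fish could have a physical problem.

1. Altered buoyancy is my first bet if they stay high everywhere, and needn't cause tilting. Look for rising or sinking whenever they stop swimming, and follow up with swim bladder imaging.

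2. Hunger fits smaller fish tested before breakfast. If the gap closes after a meal, retest fed, size-matched fish.

3. Poor oxygen uptake would show as fast gill movements or surface breathing. See whether extra aeration brings them down.

4. Reduced anxiety needs more evidence than swimming high. Check with individual fish in a novel tank and a light/dark test, which doesn't depend on depth. If the difference appears only in groups, look at social behaviour.

Analyse the existing data as four groups per genotype, since shoalmates aren't independent. Test the genotype by setting interaction in the new data, and repeat the informative tests on the second allele.

For the report, I'd write: "Contrary to our prediction, homozygotes filmed in an isolation cubicle spent more time in the upper third (64% versus 27%), with slightly reduced speed and length. We are testing physical and behavioural explanations, including dependence on enclosure, and will seek confirmation in a second allele."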